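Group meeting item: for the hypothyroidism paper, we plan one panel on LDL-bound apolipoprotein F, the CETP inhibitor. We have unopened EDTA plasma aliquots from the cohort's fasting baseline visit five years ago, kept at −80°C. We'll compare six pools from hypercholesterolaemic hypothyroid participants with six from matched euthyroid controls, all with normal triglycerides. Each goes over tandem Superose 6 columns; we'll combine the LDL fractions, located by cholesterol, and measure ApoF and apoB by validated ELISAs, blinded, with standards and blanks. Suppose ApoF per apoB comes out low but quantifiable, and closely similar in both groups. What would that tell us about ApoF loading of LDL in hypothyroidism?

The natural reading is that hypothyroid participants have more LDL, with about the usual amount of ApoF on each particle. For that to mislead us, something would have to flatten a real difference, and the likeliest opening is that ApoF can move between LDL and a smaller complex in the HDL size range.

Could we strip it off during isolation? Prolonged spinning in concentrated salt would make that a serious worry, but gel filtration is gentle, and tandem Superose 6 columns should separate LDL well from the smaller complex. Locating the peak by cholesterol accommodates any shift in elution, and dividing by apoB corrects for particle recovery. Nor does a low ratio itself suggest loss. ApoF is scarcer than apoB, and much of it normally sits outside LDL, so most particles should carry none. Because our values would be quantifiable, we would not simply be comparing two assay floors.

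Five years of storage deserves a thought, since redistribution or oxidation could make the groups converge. Unopened EDTA tubes at −80°C should preserve the protein, but do they keep it attached to LDL? Nothing in our design tests that, and anything released would run in fractions we discard. Two groups reduced to a small residue would look low and alike.

Argument takes us no further, and the rest comes from a small amount of experimental data on archived plasma. ApoF tends to leave LDL gradually even in tubes never thawed, until little remains, and it then elutes at about 96 kDa. The 470 kDa HDL-associated pool appears unaffected. A quick freeze-thaw trial misses this slow change.

The result would therefore not show that loading is unchanged in hypothyroidism. We should measure ApoF in every fraction from before LDL until past albumin, and compare the sum of the LDL and 96 kDa peaks per total LDL apoB, labelled as a reconstructed value. One fresh plasma run alongside should lack the extra peak.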